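Things labelled inactive often keep enough activity to mislead.

The yeast proteasome, a protein-destroying machine, joins its sections through short tails. Deleting the Rpt2 tail's final residue leaves it apparently stable under challenge, possibly because neighbouring residues still dock. Deleting all three docking residues reveals a weakness.

In fly larvae, a repressor meant to confine fluorescence to selected eye cells leaves the larval optic nerve glowing, mimicking a stray axon. Nobody knows why, so the shared feature is only an unreliable "off".

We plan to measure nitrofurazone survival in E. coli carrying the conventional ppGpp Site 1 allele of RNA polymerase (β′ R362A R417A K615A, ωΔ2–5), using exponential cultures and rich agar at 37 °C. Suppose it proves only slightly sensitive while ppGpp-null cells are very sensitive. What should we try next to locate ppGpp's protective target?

Here too, the shutdown is presumed.

| Case | Intervention | What remains |
|---|---|---|
| Yeast | Shortened tail | Two docking residues |
| Fly | Repressor | Nerve fluorescence |
| Polymerase | Phosphate contacts removed | Most of the guanine pocket |

Residual binding could be sustaining survival, so hunting elsewhere risks abandoning the main target.

Stay with Site 1, whose importance this allele can greatly understate. Make β′ K615A I619A D622A Q623A with ω intact, eliminating base recognition, and repeat the dose series expecting nearly ppGpp-null sensitivity. Test elongation complexes for binding to 0.1 µM radiolabelled ppGpp, beside wild type, and consider other targets only once binding is demonstrably lost.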